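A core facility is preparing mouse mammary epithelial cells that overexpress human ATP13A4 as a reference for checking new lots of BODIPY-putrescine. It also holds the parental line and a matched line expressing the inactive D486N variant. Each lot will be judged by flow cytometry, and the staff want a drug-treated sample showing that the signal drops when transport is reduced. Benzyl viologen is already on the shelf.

Pretreat the cells for 30 minutes with 10 µM methylglyoxal bis(guanylhydrazone), or MGBG, before the two-hour incubation with 1 µM probe. The reason follows from how the fluorescence arises.

After washing and background subtraction, mutant cells show the native uptake, N. Wild-type overexpressers show N + T, where T comes from added ATP13A4. If a drug removes fractions a and b of these components, the treated readings become (1 − a)N and (1 − a)N + (1 − b)T. Subtracting and rearranging gives:

b = 1 − (wild-type treated − mutant treated)/(wild-type vehicle − mutant vehicle).

Nothing requires b to equal a, much less the a of another cell line. Benzyl viologen can inhibit native uptake in one line while b stays near zero in another, so a good probe lot could fail inspection. MGBG competes as a substrate and can therefore reduce T.

The overexpression evidence covers only one cell background, so try both drugs on all three mouse lines first. Confirm viability too, since MGBG has other targets and is more toxic to overexpressers.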